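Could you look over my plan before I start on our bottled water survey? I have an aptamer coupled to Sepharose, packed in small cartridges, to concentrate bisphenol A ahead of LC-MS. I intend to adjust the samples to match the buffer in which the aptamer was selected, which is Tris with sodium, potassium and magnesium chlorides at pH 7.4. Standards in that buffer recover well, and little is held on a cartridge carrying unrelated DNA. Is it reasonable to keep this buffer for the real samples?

Yes, keep it. The time to distrust a borrowed buffer is when you are extracting a divalent metal such as lead. DNA and its support offer such cations many sites unrelated to sequence, particularly in dilute media, so the loading solution has to be chosen to suppress that retention. Bisphenol A is an organic molecule that is essentially uncharged at pH 7.4, so it is not drawn to the backbone in that way. The low retention on your unrelated DNA agrees with this.

The selection buffer is the natural choice because it provides the conditions under which your aptamer folds and binds. Condition the cartridges with it, and bring each water sample to the same composition using a concentrated stock. Load, wash and elute as you did for the standards.

Spike one water sample to confirm that recovery holds at your intended loading volume, subtracting the unspiked result. Include a procedural blank in every batch, since laboratory plastics can contribute bisphenol A. If those routine checks pass, go ahead with the survey.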